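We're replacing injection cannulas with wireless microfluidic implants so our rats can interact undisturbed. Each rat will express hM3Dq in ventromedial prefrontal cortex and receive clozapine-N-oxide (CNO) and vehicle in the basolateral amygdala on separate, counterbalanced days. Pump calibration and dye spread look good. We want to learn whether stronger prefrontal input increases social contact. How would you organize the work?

Begin by finding out whether CNO strengthens this input at all. Your implant still delivers drug to terminals, where hM3Dq can lower transmission, and a crossover cannot reveal that from behavior alone. My provisional slice prediction is about two-thirds of baseline. That rests on little evidence, results elsewhere are mixed, and intact animals may differ, so check before implanting.

Prepare rats with channelrhodopsin plus hM3Dq and others with channelrhodopsin alone. About six weeks later, patch amygdala neurons in slices containing no prefrontal somata, at −70 mV in picrotoxin. Every 30 seconds, evoke roughly 100 pA responses with two flashes 50 ms apart. Compare a stable five-minute baseline with the last five minutes in 10 μM CNO, using 100 × (CNO − baseline)/baseline and a two-sided test. Also divide the second response by the first, since a higher ratio alongside a weaker first response suggests less release. Controls should show neither change.

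If transmission strengthens, run your crossover with receptor-free rats and movement tracking included. If it does not, consider validating optogenetic terminal stimulation instead.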